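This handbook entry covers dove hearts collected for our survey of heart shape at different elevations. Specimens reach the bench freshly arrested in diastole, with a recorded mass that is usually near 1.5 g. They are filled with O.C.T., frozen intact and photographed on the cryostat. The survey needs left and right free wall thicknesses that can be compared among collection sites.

These measurements come from muscle frozen around a watery filling, whose expansion probably explains why even one stroke volume can rupture the right ventricle.

1. Predict stroke volume as 0.175 × M^1.05 mL from heart mass M in grams, so that filling scales with size.
2. Inject half per ventricle, about 0.13 mL at 1.5 g, to outline the cavity while sparing the wall.
3. Cut frozen spares first, because the best fraction is unknown. Lower it for tears, and check collapsed chambers for leaks before raising it.
4. Apply one fraction to all sites, because distension affects thickness.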